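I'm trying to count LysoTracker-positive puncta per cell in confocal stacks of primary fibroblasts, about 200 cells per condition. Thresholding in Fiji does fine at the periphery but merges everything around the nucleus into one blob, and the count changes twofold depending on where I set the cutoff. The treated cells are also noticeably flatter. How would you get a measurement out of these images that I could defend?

I'd make integrated LysoTracker intensity per cell the main measurement and count puncta only where they are resolved. No threshold can recover objects that the microscope has merged, and flatter cells spread their lysosomes out, which can raise the count without any real change.

1. Outline each cell independently of LysoTracker if possible, using another channel or transmitted light. Exclude saturated or incomplete stacks.
2. Subtract background and measure total intensity on a sum projection. Report cell area too, and volume if available. This requires identical staining and acquisition settings.
3. Detect puncta in 3D with a Laplacian of Gaussian detector, such as TrackMate's, starting at a diameter of 0.5 to 0.8 µm. Exclude the perinuclear zone by one fixed rule, and report the fraction of signal within it so that redistribution is visible.
4. Check against blinded manual counts in about ten cells per condition, then lock the settings.
5. Repeat with the detection threshold 25% higher and lower. The counts will move, but the treatment effect should hold.
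6. Run statistics on the means of at least three independent experiments, since 200 cells from one dish are not independent replicates.

Describe the intensity as acidic compartment signal, because it reflects both volume and pH. If your claim needs lysosome number, follow up with LAMP1 staining and super-resolution imaging.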